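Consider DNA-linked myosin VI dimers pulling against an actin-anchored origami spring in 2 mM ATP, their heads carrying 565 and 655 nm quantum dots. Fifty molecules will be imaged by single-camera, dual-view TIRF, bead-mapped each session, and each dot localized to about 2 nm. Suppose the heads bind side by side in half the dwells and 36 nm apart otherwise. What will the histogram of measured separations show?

The histogram will show two well-separated peaks, each containing about half the dwells. One will lie at small separations, within roughly 10 nm of zero, and the other near 36 nm.

Each separation combines two localizations of about 2 nm, giving an uncertainty of √2 × 2, or roughly 3 nm. The size of the quantum dots and the play in their attachments will add some width, but the gap between the states is several times larger.

Because the heads are seen in different colour channels, any registration error enters the separation directly. To make one state look like the other, however, it would have to approach half the gap, roughly 15 to 18 nm. Bead mapping normally leaves residual errors of only a few nanometres. Stage drift moves both dots together, and since they are recorded simultaneously on one camera, it cancels on subtraction. Only movement of one optical path relative to the other remains, and with a fresh map each session that should also be small. These errors can shift or broaden the peaks slightly, but they will neither merge them nor split one population into two peaks 36 nm apart.

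The exact position of the lower peak depends on how the data are plotted. Signed separations along the filament will cluster around zero, with the distant state divided between +36 and −36 nm because either colour can lead. Absolute distances cannot be negative, so even coincident dots would appear about 3 to 4 nm apart on average, and heads on neighbouring actin subunits really are several nanometres apart.

Counting each dwell once and dividing the absolute separations at about 20 nm will recover the roughly equal shares of adjacent and distant binding.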